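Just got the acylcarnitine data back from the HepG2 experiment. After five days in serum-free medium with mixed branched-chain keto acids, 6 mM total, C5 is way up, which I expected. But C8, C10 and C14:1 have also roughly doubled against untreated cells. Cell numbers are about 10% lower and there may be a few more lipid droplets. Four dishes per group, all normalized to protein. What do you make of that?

My best bet is a mild bottleneck in fatty acid oxidation, which would also fit extra droplets, although acylcarnitine levels alone cannot establish flux. I'd consider these explanations in order:

1. Keto acid catabolism is competing with fat oxidation. It ties up CoA and carnitine and generates NADH, leaving partly oxidized chains to accumulate. Lowering the total dose to 1 to 2 mM should ease this.
2. The treated cells are short of riboflavin. Keto isoleucine and keto leucine can speed its breakdown, and acyl-CoA dehydrogenases need FAD made from it, so a shortage could raise all four species, including C5. Whether your medium loses enough to matter is uncertain.
3. More fatty acid is entering oxidation than the cells can finish. The profile would look similar, but flux would be maintained or increased.
4. Sodium load, pH or general stress is contributing. Neutralized stocks and a salt-matched control address the first two.

Look first at free carnitine, C2, C3 and C16 in your existing data. Low free carnitine with high C3 and C5 supports trapping, while falling C2 fits reduced oxidation. Check that the doubling holds across dishes and sits above the quantification limit, since these species are scarce in serum-free cultures. Measure riboflavin in both media, fresh and after cell-free incubation. If it's lower with keto acids, restore it and see whether C8, C10 and C14:1 fall.

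Next, run 0, 1, 3 and 6 mM with and without 0.5 mM L-carnitine, sampling on days one and five and quantifying droplets with BODIPY. Measure labeled palmitate oxidation at 0 and 6 mM to separate reduced oxidation from oversupply. Judge carnitine rescue by flux and droplets, because it can raise acylcarnitines even while helping. If it fails, check respiration for broader mitochondrial inhibition.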